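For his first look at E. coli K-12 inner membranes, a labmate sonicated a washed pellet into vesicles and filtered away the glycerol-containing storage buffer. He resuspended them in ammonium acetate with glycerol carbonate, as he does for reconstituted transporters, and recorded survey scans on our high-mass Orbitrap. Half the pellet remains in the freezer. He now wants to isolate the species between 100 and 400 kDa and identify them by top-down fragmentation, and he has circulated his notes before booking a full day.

The most useful change is to drop the glycerol carbonate and include ordinary glycerol at 5% (v/v). His transporter recipe uses a strong supercharger to disperse as many as 1,000 lipids per protein. Native membranes have around 30–50, so a mild one should be enough. They are also prone to clumping, and a brief survey says little about whether the spray will endure the roughly 2,000 microscans behind each fragmentation spectrum. The glycerol he washed away can both assist release and keep the vesicles stable enough to spray for an hour or more.

He should homogenize the remaining pellet in 500 mM ammonium acetate and replace sonication, which heats locally, with nitrogen cavitation. Twenty minutes on ice near 750 psi is a reasonable start, with pressure adjusted until light scattering indicates uniform diameters of 100–200 nm. After cleanup on a 100 kDa filter, the sample should contain 500 mM ammonium acetate, 5% glycerol and approximately 300 μg/mL protein.

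For spraying, he needs uncoated 4–5 μm emitters and a platinum wire at 1.2–1.5 kV. Tip size and position should stay fixed because droplet diameter influences charging. Surveys can begin at −160 V desolvation and 300 °C, with only about 5 V in the collision cell.

Before the full booking, he should run matched portions with and without glycerol. The concentration has not been shown to be optimal, and the lipid-ratio argument remains a hypothesis. Success means more complexes resolved without collision-cell activation and a signal that outlasts the acquisition.

He can then identify each isolated species using electron capture together with collisional fragmentation. Separate subunit ejection should give products whose masses and charges total the precursor's, with expected cofactors retained. Any deeply embedded proteins he fails to see should be recorded as undetected, since they may still be abundant.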